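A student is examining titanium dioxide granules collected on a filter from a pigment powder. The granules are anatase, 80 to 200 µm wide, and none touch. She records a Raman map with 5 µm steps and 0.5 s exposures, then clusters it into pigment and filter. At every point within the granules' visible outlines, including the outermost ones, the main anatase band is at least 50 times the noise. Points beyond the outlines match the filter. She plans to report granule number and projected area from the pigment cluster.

**Question 1. Under what conditions would totals from a clustered map be misleading?**

They mislead when parts of particles give spectra too weak to classify. This is a common risk with plastic fragments scanned quickly, whose signal deteriorates towards the perimeter. Outer pixels are left out, some fragments disappear, and others break into several regions. Number tends to be understated, and area more so. The remedy in those circumstances is to count and size from an optical image whose processing has been tested against hand-marked examples. Each particle is then identified from a spectrum of about 20 s taken near its centre.

**Question 2. Does that concern apply to her granules?**

It does not. Her exposure is short, but anatase scatters very strongly, and even the outermost points have a band at least 50 times the noise. The change from pigment to filter also occurs at the visible outline. The weak spectra that would cause the loss are absent, so the cluster represents the full extent of the granules. Measuring each again at length would add little, and increasing the totals to allow for missing rims would introduce an error.

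**Question 3. How should she obtain and report the result?**

She should proceed as planned. First, she confirms the pigment cluster's average spectrum against an anatase reference. Next, she groups neighbouring pigment pixels into objects, applying a consistent rule to any cut by the field boundary. She counts these objects and multiplies the pixels in each by 5 µm × 5 µm, or 25 µm². Finally, she sums the areas and reports them with the count, field size, step and exposure.

Laboratories do not all find the same performance from fast mapping. When she changes powder or settings, she should again compare the outer spectra with the visible outlines. The present data already pass that check.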